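An attention researcher would naturally assume that the people who gain most speed when a distractor appears in its usual place have learned best to ignore it. From my reading, though, easily distracted people have more distraction to suppress, so they earn larger learning scores partly by being distractible.

Network biologists meet something similar. Disease genes seem distinctively wired compared with random genes, but they come disproportionately from functions whose members are unusually wired anyway. Controls with the same mix of functions usually narrow the gap. Each score, then, is collecting a contribution from a trait nobody meant to measure.

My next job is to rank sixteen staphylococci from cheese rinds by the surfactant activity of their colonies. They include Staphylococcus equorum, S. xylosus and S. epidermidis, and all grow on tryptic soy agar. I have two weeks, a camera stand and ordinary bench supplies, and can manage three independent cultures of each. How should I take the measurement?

I would be putting chemically varied products on one scale, so I need to ask what else that scale rewards. Any isolate rich in that quality would rise undeservedly. The quick method is to spray oil and measure halos. But halo width is my learning score, and mobility across agar is my distractibility. Like the gene sets, my species may differ in composition, here in their phenol-soluble modulins. Poorly soluble versions of these peptides probably stay beside the colony, so I could bury my best isolate halfway down the list.

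I have no mobility values with which to adjust or match. Since halos alone can misrank staphylococci, I'll pair them with a test requiring no journey over agar. I'll grow duplicate plates and spray one set. From the other, each colony goes into 500 µL of sterile water, with 10 seconds of vortexing. I'll measure 20 µL drops on Parafilm after one minute, beside water and 1% SDS, taking wider drops as more active. Where the rankings disagree, I'll retest and report both values without averaging.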